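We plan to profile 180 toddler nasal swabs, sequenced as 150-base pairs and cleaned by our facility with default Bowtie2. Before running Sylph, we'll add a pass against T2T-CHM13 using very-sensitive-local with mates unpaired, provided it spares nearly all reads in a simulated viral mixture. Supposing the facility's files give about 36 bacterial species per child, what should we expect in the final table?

You would be approving a filter on one kind of material and one measure, then relying on it for another. A test of how many reads survive says little about how many marginal detections survive, because removing very little evidence can push many of them below a threshold.

Your simulation contains viruses of known sequence, whereas your table will depend on scarce bacteria amid real human reads. The extra pass probably removes some bacterial reads through short matches, or some human reads that were generating false calls, or both. Either way the list shortens, and a clean simulation would tempt you to read that as a fact about toddlers.

Plan on about 12 species. Very-sensitive-local, unpaired filtering can take away roughly two-thirds of nasal Sylph richness, even from files that have already been cleaned and even when viral losses are negligible. That size is known from experience with this sample type, and it doesn't establish whether 12 or 36 is nearer the truth.

Measure the effect on the swabs themselves. Keep the input reads under controlled access and make two T2T-CHM13 versions, one default end-to-end and one with your stricter settings, retaining pairs only when both mates survive. Profile them identically and work out 1 − (sensitive count / default count) for each child. Look at Shannon diversity and evenness too, expecting the first to fall and the second to rise. Then give both richness columns in your final table.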